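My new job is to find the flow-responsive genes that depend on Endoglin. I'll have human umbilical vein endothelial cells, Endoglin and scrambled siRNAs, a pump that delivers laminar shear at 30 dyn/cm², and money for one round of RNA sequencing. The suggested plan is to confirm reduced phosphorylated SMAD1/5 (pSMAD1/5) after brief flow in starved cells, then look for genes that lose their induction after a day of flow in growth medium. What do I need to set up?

The check and the sequencing would describe different states. Knockdown does reduce pSMAD1/5 after 30 minutes in 0.2% serum. In 20% serum, though, I should expect no visible early change and a strong increase at 24 hours. At high shear, ID3, EDN1 and SLUG transcripts go up too. Searching only for lost induction would discard them.

What I need most is one medium throughout, with 20% fetal calf serum and 50 µg/mL endothelial cell growth supplement, and harvests at both 30 minutes and 24 hours. I'll take protein alongside RNA so that I know what the pathway was doing in each condition. The long run gets a 2.5-hour ramp first.

Can I attribute a late increase to flow? Not yet, since it might simply reflect more time without Endoglin. Both siRNA groups need static dishes of the same age, and I'll call an increase flow-dependent only where it is larger under shear.

I'll book the pump for both full-medium runs and test for expression changes in both directions.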